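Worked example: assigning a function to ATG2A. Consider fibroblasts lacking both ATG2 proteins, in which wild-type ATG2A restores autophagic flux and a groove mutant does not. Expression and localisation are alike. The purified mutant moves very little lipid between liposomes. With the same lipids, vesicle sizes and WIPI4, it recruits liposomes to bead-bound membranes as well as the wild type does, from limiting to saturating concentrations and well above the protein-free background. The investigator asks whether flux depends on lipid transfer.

Failed rescue is ambiguous when a transfer mutant might also have lost the ability to tether two membranes, a defect that expression and localisation cannot reveal. Here, however, the bead experiment measured tethering directly. The mutant matched the wild type under the conditions of the transfer assay, including low concentrations at which a weakness would show. The usual interpretation therefore holds. Transfer and rescue are lost together while tethering remains, and the investigator should report that the data support a requirement for lipid transfer by ATG2A, with no tethering caveat.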